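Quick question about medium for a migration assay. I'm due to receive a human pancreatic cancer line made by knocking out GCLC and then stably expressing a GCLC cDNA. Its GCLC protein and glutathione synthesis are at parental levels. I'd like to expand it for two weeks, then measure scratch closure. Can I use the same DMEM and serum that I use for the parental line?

**Best answer:** Yes. The survival problem arises in pancreatic cancer cells that lack GCLC. Left unsupplemented, they die partly through caspases, and vitamin E doesn't help, so they normally get fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol. Labs report differing results, which is why people keeping those null cells should test vitamin E rescue themselves.

Your line expresses GCLC and makes glutathione normally. Whichever route kills the null cells, its trigger is absent from yours. Expand them in your ordinary DMEM and serum and run the scratch assay as planned.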